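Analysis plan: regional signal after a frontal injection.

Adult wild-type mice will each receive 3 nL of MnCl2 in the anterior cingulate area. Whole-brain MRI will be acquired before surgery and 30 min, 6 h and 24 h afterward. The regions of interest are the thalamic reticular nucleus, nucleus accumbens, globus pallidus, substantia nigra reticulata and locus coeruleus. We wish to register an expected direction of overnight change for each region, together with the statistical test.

Assign directions according to how long each region stays supplied, without ranking by distance. We predict falling intensity from 6 to 24 h in the locus coeruleus and reticular nucleus. We predict rising intensity in the pallidum, nigra and ipsilateral accumbens.

Transport near 5 mm/h covers even 8 mm within two hours, so a distance ranking would wrongly make the locus coeruleus the late responder. As the cortical deposit empties, direct targets tend to lose manganese faster than they receive it. Regions downstream of a heavily loaded relay, such as the striatum, can keep accumulating it.

After alignment and intensity normalization, we will measure mean signal S in bilateral regions about 0.3 mm wide. The outcome is 100 × (S(t)/S(30 min) − 1), modeled with time as a fixed effect and animal as a random effect. Enhanced extent will be reported separately because it can hold steady while intensity falls.

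We will verify injection position, source fading and the absence of ventricular spillover. The rule is thinly tested and has exceptions, including the directly innervated accumbens, so timing will not be used to count synapses.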